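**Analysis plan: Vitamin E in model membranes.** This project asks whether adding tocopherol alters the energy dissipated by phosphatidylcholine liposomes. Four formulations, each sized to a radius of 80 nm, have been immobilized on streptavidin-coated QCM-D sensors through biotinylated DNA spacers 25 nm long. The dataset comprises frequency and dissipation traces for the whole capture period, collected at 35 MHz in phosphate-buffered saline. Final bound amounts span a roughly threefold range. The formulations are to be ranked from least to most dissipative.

The ranking will use the coefficient a in ΔD = a|Δf|^0.85. Endpoint ratios and their linear extrapolations would make poorly binding formulations seem more dissipative, because ΔD/|Δf| for tethered particles keeps rising as coverage decreases.

Traces will be baselined immediately before capture, trimmed of noise-dominated readings and binned. Once log–log slopes are confirmed to lie near 0.85, we will calculate a as the geometric mean of ΔD/|Δf|^0.85 for each run. If the formulations share no exponent, they will be ranked by ΔD at one frequency shift reached by all.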